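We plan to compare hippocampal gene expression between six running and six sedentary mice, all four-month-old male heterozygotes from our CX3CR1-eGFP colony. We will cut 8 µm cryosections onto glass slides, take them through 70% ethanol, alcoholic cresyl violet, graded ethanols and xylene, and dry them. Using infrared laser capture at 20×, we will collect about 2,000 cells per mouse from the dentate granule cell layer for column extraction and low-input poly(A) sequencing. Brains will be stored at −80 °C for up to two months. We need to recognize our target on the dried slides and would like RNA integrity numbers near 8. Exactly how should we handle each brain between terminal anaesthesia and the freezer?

The handling depends on what must be visible at capture. The eGFP reporter might suggest paraformaldehyde perfusion, because soluble GFP is poorly retained in unfixed sections. However, it labels microglia, and the target is the dentate granule cell layer, a dense band readily recognized with cresyl violet even on a dry slide. Fixation would preserve an unnecessary signal while crosslinking the RNA.

Could freezing without sucrose spoil that recognition? Ice crystals can distort individual cells, but rapid freezing preserves a layer this distinct well enough for 20× capture. Soaking unfixed tissue for hours would give RNA time to degrade and expression time to change.

Could blood justify a saline flush? It contributes some globin RNA, but vessels make up little of this tightly packed layer, so perfusion would add delay for little gain. An RNA-stabilizing salt solution would also help little, since it makes cryosectioning difficult, and two months at −80 °C is safe for sealed tissue. The alcoholic stain already limits the exposure to water that would reactivate RNases.

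Ordinary fresh freezing is therefore the right choice. Once the pedal reflex is absent, decapitate without perfusion and remove the brain with clean, RNase-free instruments, aiming for two to three minutes. Rinse for a few seconds in ice-cold RNase-free PBS and blot gently. On a chilled surface, trim away the cerebellum and frontal pole to leave a coronal block containing both hippocampi.

Set the block cut face down in a labelled mould with just enough OCT to cover it. Lower the mould into isopentane cooled with dry ice to about −50 °C, ideally within five minutes of decapitation, and leave it until solid, roughly a minute. Drain it on dry ice, wrap it in precooled foil, seal it in a precooled container and transfer it to −80 °C without thawing. Alternate runners and sedentary mice so that collection time does not track treatment.

The layer is very likely to be unmistakable. RNA integrity near 8 is likely, though less certain because it also depends on staining and capture.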